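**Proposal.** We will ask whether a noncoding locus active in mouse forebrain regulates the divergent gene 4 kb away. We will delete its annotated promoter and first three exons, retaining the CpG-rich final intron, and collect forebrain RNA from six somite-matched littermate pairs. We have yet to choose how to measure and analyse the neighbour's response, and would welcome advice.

**Review.** Developmental delay is the customary objection, but somite matching deals with it.

My concern is that you infer one function from removing material that may have several. Whatever shares that material is lost too, and inflates the apparent role of your target. In one membrane protease, mutating the catalytic residues also weakens protective binding to a partner, so an effect of binding looks like an effect of cleavage.

Your retained intron could launch an antisense RNA that normally stops within the deleted DNA. If it continued into the neighbour, you might mistake the extra reads for derepression.

Because deletion can eliminate terminators on either strand while unannotated promoters survive, divergent orientation is no safeguard. Choose strand-specific RNA-seq, and plot uniquely mapped coverage through both flanking genes in both genotypes. Count reads by strand in windows shared by the alleles, from surviving promoter to first breakpoint and from second breakpoint to neighbour. Verify any extension by strand-specific RT-PCR, and if it is real, claim only an effect of this allele.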